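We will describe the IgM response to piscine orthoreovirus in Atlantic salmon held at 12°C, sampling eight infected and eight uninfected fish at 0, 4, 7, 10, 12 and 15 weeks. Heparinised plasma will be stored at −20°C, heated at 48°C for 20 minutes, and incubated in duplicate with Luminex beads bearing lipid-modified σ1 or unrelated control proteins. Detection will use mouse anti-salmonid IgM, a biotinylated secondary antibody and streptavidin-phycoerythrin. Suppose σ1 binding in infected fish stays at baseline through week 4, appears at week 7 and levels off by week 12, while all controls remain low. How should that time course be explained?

My first question is what the heating does, because salmon IgM is less heat tolerant than mammalian IgG, and 48°C is far above anything the fish experiences. Could it destroy the specific antibody along with the sticky background? Some loss is possible, but this is a mild treatment, close to those used to inactivate salmonid complement while keeping antibody activity. More tellingly, every sample is heated alike, and binding is clearly present from week 7. A uniform partial loss would lower the curve and might hide a faint early response, but it would not create a rise confined to infected fish. To change the story, heating would have to erase a substantial week 4 response while sparing the later one, and I see little reason to expect that.

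I also wonder whether infection simply raises polyreactive IgM, which could stick to a lipid-modified protein. If that were the main source, I would expect the unrelated protein beads to rise too, and they stay low. A control carrying the same lipid would be the tightest comparison, but the pattern already favours recognition of σ1.

Then I consider the timing. Week 4 at 12°C is about 340 degree-days and week 7 about 590. The virus must first replicate in red cells, and salmon antibody responses take weeks at this temperature, so that lag is reasonable.

I would explain the curve as a specific IgM response to σ1, becoming detectable between weeks 4 and 7, building until about week 12 and persisting through week 15. The plateau is consistent with sustained antibody production, as expected for a virus that persists in salmon, although a dilution series would be needed to equate flat fluorescence with a flat titre. The result shows seroconversion, without by itself establishing neutralisation or protection.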